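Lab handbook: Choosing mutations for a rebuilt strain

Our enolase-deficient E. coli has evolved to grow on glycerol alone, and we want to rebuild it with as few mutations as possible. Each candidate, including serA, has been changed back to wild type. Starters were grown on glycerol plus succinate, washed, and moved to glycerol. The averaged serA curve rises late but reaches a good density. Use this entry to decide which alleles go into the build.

The starters contained glycerol. Succinate permits growth, but new mutants that use glycerol better can multiply, survive washing, and make a necessary allele look dispensable. Retest before dropping serA.

1. Grow starters, including the evolved parent, in M9 with 40 mM succinate and xylose (try 5 to 10 mM). Xylose feeds the same side of the block. Evidence covers one background, so compare escape from both media.
2. Use eight separate colonies, because sister wells share suppressors.
3. Wash, then follow each culture on glycerol for at least five days, because averages hide escape.
4. Drop the allele only if growth is uniform and sequencing finds no new mutations.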